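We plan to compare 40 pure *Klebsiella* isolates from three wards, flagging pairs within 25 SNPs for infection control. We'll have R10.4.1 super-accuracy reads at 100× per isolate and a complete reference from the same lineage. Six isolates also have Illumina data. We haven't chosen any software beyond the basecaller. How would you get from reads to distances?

People usually ask first whether the reference is close enough, and a complete one from the same lineage should be.

The delicate step is deciding what counts as a candidate. Any absolute requirement misses the true cases that happen not to meet it. Fisheries analysts see this when they recognise a port call only by a position sent from the harbour: boats with silent transmitters seem never to have docked.

You would meet such a requirement in the obvious choice, Clair3 with `--haploid_precise`. It removes calls labelled heterozygous, and some real, well-supported SNPs get that label for reasons still unclear. Losses in every carrier shrink distances and suggest false links. Losses in only some create false differences if you treat absence as reference.

I would map the reads and run both that Clair3 setting and PACU. Filter each on its own quality distribution, starting near 0.8 for allele frequency. Pool the sites and recount them in all 40 isolates, writing N unless both strands give a clear majority. Leave in repeats that map uniquely at ordinary depth. Rescue a heterozygous call only when PACU and the counts agree, because most are false. Use your six Illumina isolates to compare mapping with assembly, as neither always wins, and cross-check clusters near your cutoff with polished assemblies.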